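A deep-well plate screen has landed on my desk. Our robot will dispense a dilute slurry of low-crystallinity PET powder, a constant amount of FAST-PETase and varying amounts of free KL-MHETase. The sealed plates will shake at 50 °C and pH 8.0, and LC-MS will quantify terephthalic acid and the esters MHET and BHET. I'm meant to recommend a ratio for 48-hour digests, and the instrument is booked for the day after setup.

That booking alone would mislead me. At 24 hours, extra KL-MHETase gives purer product but less breakdown; the intermediate dose only gets ahead between 36 and 48 hours. I'll plan on one helper per three FAST-PETase molecules.

Since outcomes differ among labs, I'll include triplicate helper-free, 1:3 and 1:1 wells and book a second reading at 48 hours. Each well's conversion is its total moles of the three products × 192.2 g/mol ÷ grams of PET dispensed. I'll recommend the ratio leading at harvest, or try a lower one if the helper-free wells still win.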